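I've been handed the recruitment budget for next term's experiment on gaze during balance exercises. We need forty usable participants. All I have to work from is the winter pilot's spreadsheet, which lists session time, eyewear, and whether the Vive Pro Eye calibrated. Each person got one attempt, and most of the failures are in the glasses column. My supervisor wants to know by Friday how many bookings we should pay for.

Each failure in that column came from a single fitting, during which frames could have pushed the rubber flaps over the illuminators unnoticed, or cold lenses could have fogged. Dividing forty by that pass rate would probably overbook us.

I'll first retest those people with the headset warmed, the lenses clear, and the flaps folded down and checked. I expect most to calibrate, but the evidence is anecdotal, so I need my own count. Glasses will still give larger, more variable errors, so I'll divide forty by the overall fraction who then both calibrate and validate adequately.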